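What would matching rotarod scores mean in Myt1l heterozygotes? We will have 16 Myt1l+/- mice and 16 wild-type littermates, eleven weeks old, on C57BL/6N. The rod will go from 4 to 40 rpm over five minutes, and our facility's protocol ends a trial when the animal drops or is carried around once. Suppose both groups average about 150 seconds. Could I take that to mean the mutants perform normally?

Let every trial run past the first rotation, and record both that rotation and the fall before calling performance normal. Young adult Myt1l+/- mice on your background fall sooner and ride fewer turns than their littermates, yet show no detectable difference in when they first rotate. Your protocol stops just where the groups begin to separate, so matching scores are what you would expect even with the phenotype present.

Here is how to run it.

1. Give three trials a day, at least 60 minutes apart, on two days. The gap is clearer on the second day, so one session may mislead.
2. When a mouse first clings through a whole turn, write down the time. Leave the animal in place and the clock running.
3. Finish at the fall or at 300 seconds. Write down that time and the total number of passive turns.
4. Flag trials with no turns, and use the finishing time for both endpoints so that they stay in the analysis.
5. Estimate the genotype difference at each endpoint, with the mouse as the experimental unit. If the differences are equal, the gap arose before clinging. If it opens only afterward, you need the fall times to see it.
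6. Inspect the confidence interval for the first-rotation difference. Similar averages support an unaffected first phase only if that interval excludes a deficit you would care about.

Don't switch to timing falls alone. That detects the difference, but adds the two phases together and tempts readers to diagnose poor coordination. Even a clearly late gap leaves the cause open. If it disappears among same-sex mice of similar weight, suspect weight, and if it remains, test grip and beam walking before explaining it.

Ask the facility to change the stopping rule for this cohort, and report both times, the turn count and where the groups diverge.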